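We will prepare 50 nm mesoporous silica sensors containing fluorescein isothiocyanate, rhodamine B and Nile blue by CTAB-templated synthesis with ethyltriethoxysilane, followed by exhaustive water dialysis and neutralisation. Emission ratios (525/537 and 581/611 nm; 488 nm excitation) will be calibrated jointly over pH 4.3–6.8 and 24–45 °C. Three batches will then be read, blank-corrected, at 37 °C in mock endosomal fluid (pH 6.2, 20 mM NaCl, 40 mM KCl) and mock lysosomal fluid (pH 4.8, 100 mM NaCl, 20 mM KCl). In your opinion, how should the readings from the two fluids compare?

A dye molecule in these particles sits in a narrow channel lined with silica, ethyl groups and probably some residual surfactant. During dialysis, loosely held dye leaves, so the population that remains for calibration is the well-retained fraction. On transfer into either mock fluid, the particle reaches the surrounding temperature almost instantly, and protons should equilibrate within ordinary mixing and reading times. Fluorescein becomes more protonated at pH 4.8 than at 6.2, while the rhodamine B and Nile blue pair experiences the same 37 °C in both.

Salt could also reach the dyes, quenching them or screening the silica charge and shifting fluorescein's apparent pKa. However, sodium and potassium are not effective quenchers, and chloride at 60 to 120 mM has little effect on these dyes. Uniform dimming would also cancel in a ratio. Screening is real, but the fluids differ only twofold in ionic strength, and silica is only modestly charged at these acidic values. A rough estimate is a differential shift of 0.1 pH unit, perhaps 0.2, against a separation of 1.4 units.

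The other question is whether acidity could register as a temperature change. Rhodamine B's carboxyl group protonates mainly below pH 4, and Nile blue stays cationic in both fluids, so neither changes form substantially. Fluorescein's emission tail can contribute at 581 nm, but the joint calibration accounts for that pH dependence, and both conditions lie within its range.

The sensors should therefore report about pH 6.2 in the endosomal fluid and about pH 4.8 in the lysosomal fluid, with both temperatures near 37 °C within calibration uncertainty. The 525/537 ratio should differ as calibrated, and the 581/611 ratio should be similar apart from any calibrated pH contribution. The different sodium and potassium concentrations are unlikely to alter that comparison materially in any of the three batches.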